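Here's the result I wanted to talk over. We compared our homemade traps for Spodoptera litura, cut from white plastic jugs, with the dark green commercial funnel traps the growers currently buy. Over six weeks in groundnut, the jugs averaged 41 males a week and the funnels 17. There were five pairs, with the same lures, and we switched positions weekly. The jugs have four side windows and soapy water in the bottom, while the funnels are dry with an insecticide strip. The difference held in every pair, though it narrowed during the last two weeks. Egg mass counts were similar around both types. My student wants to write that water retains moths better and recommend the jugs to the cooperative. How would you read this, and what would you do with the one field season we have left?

The jugs caught about 2.4 times as many males, and I believe that difference, but you haven't shown that water is the reason. Color, openings and killing method all changed together. Color is a serious candidate, since dark green traps catch poorly in related Spodoptera species. Even at night, a white jug stands out against foliage and may be easier for males to find, though that needs testing in S. litura. Your student can write that the jug design caught more, with retention and visibility as possible explanations.

The narrowing could reflect a declining flight, aging lures, fouled water or dirt dulling the jugs, so check the weekly ratios and servicing records. Similar egg counts are unsurprising, since a few male traps rarely affect egg laying.

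Next season I'd cross trap type (jug or funnel), color (white or dark green) and killing method (soapy water or strip). Use four or five blocks of those eight combinations, with traps 30 m apart, rotated weekly for eight weeks, and lures changed every three or four weeks. If that's too much, test funnels in both colors, wet and dry, against the current jug. Water beating the strip in otherwise identical funnels would support your student, and a few nights of infrared video would show escapes directly.

Meanwhile, the cooperative could pilot the jugs as cheap monitoring traps, topped up twice weekly and wiped clean. Keep counting eggs and damage alongside them, because funnel thresholds would trigger spraying too early, and don't promise any control benefit.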